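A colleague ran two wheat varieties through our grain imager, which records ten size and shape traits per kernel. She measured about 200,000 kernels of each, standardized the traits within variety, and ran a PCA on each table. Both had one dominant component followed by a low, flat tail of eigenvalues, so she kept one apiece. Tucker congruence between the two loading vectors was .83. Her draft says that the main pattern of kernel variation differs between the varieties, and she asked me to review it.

Her conclusion holds. A congruence below .95 can mislead when several components are estimated from modest samples. Each PCA then absorbs its own sampling noise, and rotation can blend a shared component with unshared ones, so even identical components may miss the cutoff. In that case, one should fit the groups jointly, force some loadings to be equal, and see how much fit is lost.

Here, each variety has one well-separated component estimated from about 200,000 kernels. Sampling error in such loadings is far too small to pull congruence down to .83, and there is no second component to rotate it against. The direct comparison is appropriate, and a joint model is unnecessary.

She should finish as planned. With the signs of the loading vectors a and b aligned, she can report Σab/√(Σa²·Σb²) = .83 and plot the ten pairs of loadings to show which traits account for the difference. The statement that these two samples have different main patterns can stay in the draft.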